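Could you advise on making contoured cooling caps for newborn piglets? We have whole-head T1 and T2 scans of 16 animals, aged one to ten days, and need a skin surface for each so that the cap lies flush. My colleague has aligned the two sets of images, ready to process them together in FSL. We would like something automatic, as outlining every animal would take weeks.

Try a simple T1 threshold before combining anything. For human neonates, supplying T2 as well can make FSL Betsurf's scalp fit about twice as inaccurate, perhaps because the skin edge is fainter on that image. Whether piglets behave likewise is uncertain, and Betsurf was built for human heads, so include a check.

Discard scans where the scalp is clipped, swollen or blurred by motion. Score each possible T1 cutoff as w0 × w1 × (m0 − m1)², using the proportions (w) and average intensities (m) of the darker and brighter voxels. Take the top score, fill the head in all three slice directions and keep a border one voxel deep.

Next, outline a few animals spanning your ages, and have your colleague redo two. Test thresholding and T1-only Betsurf against those outlines, measuring nearest-boundary distances each way. If the means are alike, go with the lower 95th percentile and maximum, since one false bulge leaves a gap under the cap. Admit T2 only if it reduces those errors, and confirm head girths with a tape before manufacture.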